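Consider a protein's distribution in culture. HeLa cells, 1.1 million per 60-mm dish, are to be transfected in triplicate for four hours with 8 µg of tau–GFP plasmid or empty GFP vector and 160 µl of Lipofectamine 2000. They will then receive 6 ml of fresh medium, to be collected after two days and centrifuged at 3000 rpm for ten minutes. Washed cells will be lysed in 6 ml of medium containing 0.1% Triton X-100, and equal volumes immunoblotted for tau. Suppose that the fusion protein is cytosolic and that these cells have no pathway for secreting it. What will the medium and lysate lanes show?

Lipofectamine 2000 delivers DNA using cationic lipids, which damage membranes in excess. A 60-mm dish normally receives about 20 µl for 8 µg of DNA, so 160 µl is roughly eight times the usual dose. Substantial death is likely, continuing after the medium change as surviving cells begin expressing tau–GFP. Centrifugation removes cells and debris but leaves released soluble protein behind.

Tau–GFP should therefore appear in the lysate and probably also in the medium, despite the absence of secretion. Vector lanes will lack tau regardless of damage, so they cannot expose this leakage. Reduce the lipid dose, and measure LDH release or blot the medium for another cytosolic protein.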